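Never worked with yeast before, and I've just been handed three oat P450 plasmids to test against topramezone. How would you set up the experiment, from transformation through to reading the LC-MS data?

I'd use WAT11 yeast, which supplies a plant P450 reductase. Check the plasmid maps first, as this assumes URA3 selection and a galactose promoter.

- Transform each plasmid and empty vector using lithium acetate/PEG, then grow on glucose plates lacking uracil for three days at 30 °C.
- Grow three colonies each overnight in selective medium, wash, and induce at OD600 0.4 in selective 2% galactose medium.
- After six hours, add 50 µM topramezone. Include cell-free medium and, ideally, a known active P450 with its substrate.
- Sample at 0, 3, 24 and 48 hours into equal volumes of acetonitrile, then centrifuge.
- Using C18 and positive electrospray, follow m/z 364.1 (parent), 380.1 (hydroxylated) and 350.1 (demethylated). Add 378.1 (aldehyde) and 394.1 (acid), since a hydroxylated aryl methyl may oxidise further during long incubations.

Look for growing peaks absent from empty vector. Topramezone may enter yeast poorly, so retest negatives using microsomes with 1 mM NADPH, even if the cultures oxidise another substrate.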